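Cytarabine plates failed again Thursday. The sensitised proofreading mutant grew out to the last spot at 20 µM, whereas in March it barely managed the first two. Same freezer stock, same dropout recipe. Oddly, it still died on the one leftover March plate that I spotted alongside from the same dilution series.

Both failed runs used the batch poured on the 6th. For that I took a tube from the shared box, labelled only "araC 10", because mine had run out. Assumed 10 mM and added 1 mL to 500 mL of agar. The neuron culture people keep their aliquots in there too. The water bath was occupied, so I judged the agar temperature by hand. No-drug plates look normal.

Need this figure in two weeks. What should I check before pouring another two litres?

The borrowed tube is your likeliest problem. The March plate still kills, which clears the strain and points to too little active drug in the new batch. Your arithmetic gives 20 µM if the stock was 10 mM, but "10" could mean a 10 µM or 10× working solution, or the aliquot could be old. At 10 mg/mL, about 41 mM, you would have seen more killing. Hot agar or a medium preparation error is less likely.

1. Ask the owner about concentration and age, and order fresh cytarabine today.
2. If any remains, dilute it 1:200 in 0.1 M HCl and read it at 280 nm. A 10 mM stock should give about 0.65 over 1 cm. A much lower reading implicates the tube, while a correct one points towards the pour.
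3. Make your own 10 mM stock at 2.43 mg/mL in water, filter it, and freeze labelled aliquots.
4. Pour a few plates at 0, 10, 20 and 40 µM, mixing thoroughly into agar at a measured 50 to 55 °C. Spot the mutant and its proofreading-proficient parent.

You should know in three days, leaving time for the full pour and a repeat. If fresh drug also fails, remake the medium, checking ingredient lots against March's.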